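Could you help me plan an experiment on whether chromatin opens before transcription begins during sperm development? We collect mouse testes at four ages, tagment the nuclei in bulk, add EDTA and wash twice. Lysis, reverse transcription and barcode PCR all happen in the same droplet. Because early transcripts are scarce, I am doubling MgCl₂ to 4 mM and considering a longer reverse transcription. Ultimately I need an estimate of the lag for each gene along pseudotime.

Settle the droplet mix before using those samples. Both of your changes favor RNA while depressing the ATAC fraction of reads in peaks (FRiP). Faint early opening could disappear into background, distorting your lags. The working explanation is that EDTA and washing leave behind Tn5, which magnesium reactivates, along with adapters that act as primers.

1. Keep the 4 mM, and add two reagents before encapsulation. Each droplet should contain 1 µM double-stranded decoy, unamplifiable with your primers, to trap Tn5. It should also contain 0.5 µM of a 3′-blocked oligonucleotide that pairs with the Tn5 adapter.
2. Begin with 90 minutes at 42°C. Extend this only if both readouts hold up.
3. Use one spare preparation to compare 2 mM with four versions of 4 mM: plain, decoy, blocker and both. At matched depth, look for FRiP returning close to the low-magnesium value without losing the extra RNA UMIs. The chemistry works on testis, but your Tn5 load or primers may require different doses, so check barcoding too.
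4. Process every age with that fixed recipe. Then fit accessibility and expression along pseudotime, subtract their onset times and bootstrap over animals.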